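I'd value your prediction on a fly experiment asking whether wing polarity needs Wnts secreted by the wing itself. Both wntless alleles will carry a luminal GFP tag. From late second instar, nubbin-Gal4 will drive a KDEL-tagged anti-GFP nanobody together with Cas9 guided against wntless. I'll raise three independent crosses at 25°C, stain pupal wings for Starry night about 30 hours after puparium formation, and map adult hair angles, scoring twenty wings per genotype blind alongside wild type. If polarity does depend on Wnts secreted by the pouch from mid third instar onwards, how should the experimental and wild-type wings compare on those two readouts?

Let's start with what we actually see. Starry night marks the junctions where core polarity complexes accumulate, normally the proximal and distal ones at 30 hours, so it gives us an axis. Hairs give us the final direction. Neighbouring cells can align these complexes through local feedback, so losing a global cue need not erase asymmetry within each cell.

Could surviving Wntless hide a requirement? Cas9 leaves some uncut or in-frame alleles, and existing protein takes time to disappear. But both alleles carry luminal GFP, so the nanobody can hold that protein in the ER. Escape requires both methods to fail in enough cells to supply a useful signal, and cutting reduces the load on the trap. With roughly a day between driver onset and mid third instar, substantial escape seems unlikely. We can check it through Wingless accumulating in its producing cells and disappearing from the extracellular space.

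Could we get disorder even if Wnts provide no polarity cue? Losing Wingless should remove margin structures and reduce wing size, and distorted tissue can deflect nearby hairs. We would then expect small, margin-deficient wings with broadly distal hairs and aligned Starry night in the interior. Edge irregularities would not mimic a failure across the blade, so we should score the interior against the veins and hinge.

If polarity does require pouch Wnts during that period, we should therefore see both readouts disturbed. Wild type will show coordinated proximodistal Starry night and distally pointing hairs. Experimental wings should show misoriented, less coordinated and possibly weaker Starry night asymmetry, with corresponding hair deviations or swirls and a broader spread of angles. Normal polarity in wings that have lost Wingless secretion and their margin would argue against that requirement, while leaving earlier or externally supplied Wnts untested.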